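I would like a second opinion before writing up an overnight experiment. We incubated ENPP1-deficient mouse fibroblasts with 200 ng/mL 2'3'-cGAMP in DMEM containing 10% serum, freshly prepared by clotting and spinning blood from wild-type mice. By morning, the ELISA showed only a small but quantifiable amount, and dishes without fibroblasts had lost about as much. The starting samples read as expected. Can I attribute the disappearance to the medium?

Yes, that is the natural reading. Heavy loss would be surprising with charcoal-stripped FBS, which can lack cGAMP-hydrolyzing activity and leave most of a dose intact around ENPP1-deficient cells. Your serum came straight from wild-type blood, so it should contain active soluble ENPP1, and your cell-free dishes behaved accordingly.

Analyze the data in the normal way. Correct each reading for dilution, and divide the morning concentration by the starting concentration to get recovery. Then calculate the fibroblasts' contribution as 1 − (recovery with fibroblasts / recovery without them). Similar recoveries give a value near zero. Report the variation among replicates, since extensive background degradation could conceal a modest cellular effect.

You can write that cGAMP was lost in serum-containing medium, with no additional loss detected from the fibroblasts. To name ENPP1 as the cause, repeat the cell-free incubation with an ENPP1 inhibitor or vehicle added 30 minutes before the cGAMP, and see whether the inhibitor restores recovery.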